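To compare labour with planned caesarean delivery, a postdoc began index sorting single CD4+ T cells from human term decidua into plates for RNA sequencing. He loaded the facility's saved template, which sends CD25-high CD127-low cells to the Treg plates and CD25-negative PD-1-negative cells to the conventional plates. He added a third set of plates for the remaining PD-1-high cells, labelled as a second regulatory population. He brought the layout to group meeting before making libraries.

Add CD26 to the panel and fill the Treg plates from a CD25-high CD26-low gate, keeping CD127 only as an index measurement. The template's CD25/CD127 gate suits blood, but in decidua a share of true Tregs is CD127-positive. Single-cell resolution cannot restore cells that never reached a well, so both delivery groups could be described from a skewed sample.

The conventional plates should draw on the whole CD25-low/intermediate population, stopping a little short of the Treg boundary and placing no condition on PD-1. Both lineages raise PD-1 in this tissue. Cells with abundant PD-1 but no FOXP3 resemble conventional effectors that express interferon-gamma and granzymes, so his third population is probably mislabelled. That interpretation rests on expression data alone.

Experience with these gates varies among laboratories. Before committing more plates, he should surface-stain spare digest from several donors in each group, fix it, and stain for FOXP3 and Helios. For each candidate Treg gate, he needs the fraction of gated cells that are double-positive and the fraction of all double-positive CD4+ cells captured.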